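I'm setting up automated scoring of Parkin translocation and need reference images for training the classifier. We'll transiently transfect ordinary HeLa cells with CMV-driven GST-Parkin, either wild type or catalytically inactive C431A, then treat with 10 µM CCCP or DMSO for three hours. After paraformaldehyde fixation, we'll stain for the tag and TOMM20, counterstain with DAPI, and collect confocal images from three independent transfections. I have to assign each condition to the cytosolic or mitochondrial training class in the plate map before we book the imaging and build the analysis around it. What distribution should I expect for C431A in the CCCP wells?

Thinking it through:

The textbook expectation is that C431A stays largely cytosolic after CCCP. PINK1 phosphorylates the little ubiquitin already on mitochondria, Parkin binds it, and Parkin's ligase activity then deposits more ubiquitin, creating more binding sites. Without the catalytic cysteine, that amplification fails. Ordinary HeLa cells have essentially no endogenous Parkin to supply it, so rescue by the host is unlikely. Three hours of 10 µM CCCP should also be ample for the wild type.

But C431A can still bind phosphorylated ubiquitin. Its cytosolic appearance depends on that binding being too transient, at sparse sites, to concentrate much protein. Does that hold for this fusion? GST forms stable dimers, so each particle carries two Parkin molecules. If both engage neighboring phosphorylated ubiquitins, the dimer could stay on the membrane far longer than a monomer, partly replacing the need for amplification. A bulky tag at the amino terminus may also loosen autoinhibition, which could favor binding further.

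Strong CMV expression works somewhat against visible recruitment, because excess free protein can mask a limited number of sites. Still, dim and moderate expressers could show clear overlap with TOMM20. The DMSO wells would remain diffuse and the wild type would translocate, so every control would look right while the classifier learned to call real recruitment cytosolic. Three transfections would simply repeat the error.

I therefore lean toward at least partial mitochondrial recruitment of GST-Parkin C431A in CCCP, probably weaker and more variable than wild type. This is an inference from the tag, and I am only moderately confident, but it is enough that I would not label those wells cytosolic. Train on wild type with DMSO as cytosolic and wild type with CCCP as mitochondrial, and leave C431A with CCCP unassigned, to be scored as a test condition. If you need a drug-treated negative class, use C431A with a small epitope tag and inspect one coverslip before booking.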